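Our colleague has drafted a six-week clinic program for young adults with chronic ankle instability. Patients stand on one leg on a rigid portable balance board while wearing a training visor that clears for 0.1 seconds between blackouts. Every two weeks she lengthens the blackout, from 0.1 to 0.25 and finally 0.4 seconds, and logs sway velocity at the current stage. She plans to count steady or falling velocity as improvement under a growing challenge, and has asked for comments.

The challenge may not be growing. Her stages raise occlusion (blackout/cycle) from 50% to 80% while cutting flicker (1/cycle, in seconds) from 5 to 2 Hz. Even healthy sway tends to level off across that range, and these patients could find the opening stage hardest. Steady or falling velocity could therefore occur without any recovery.

She should measure all three settings and normal vision at intake and discharge, in counterbalanced order, and judge progress within each setting. The reversal is unconfirmed, so her intake measurements should decide whether the stages can be ranked.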